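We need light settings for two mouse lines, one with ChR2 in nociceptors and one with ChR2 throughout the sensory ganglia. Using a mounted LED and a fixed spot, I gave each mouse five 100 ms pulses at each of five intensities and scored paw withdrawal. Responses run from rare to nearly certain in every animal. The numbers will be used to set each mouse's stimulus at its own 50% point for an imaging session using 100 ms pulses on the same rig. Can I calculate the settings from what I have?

Yes, you can fit the thresholds from those data. Pulses alone can mislead when the aim is to decide whether two sensory populations drive similar behavior, because abrupt light synchronizes firing and may hide differences that a slow ramp reveals. You are calibrating a 100 ms pulse for later delivery of that same pulse, so your measurements already match their purpose.

For each mouse, tabulate withdrawals out of five at each intensity. Fit a logistic curve, logit(p) = a + b × I, and take −a/b as the 50% threshold. Plot the curve over the observed fractions and confirm that the estimate falls within the tested range. If responses jump straight from none to all, test a few intensities inside that gap.

Five trials per level give a fairly rough estimate, so confirm each setting with several well-spaced pulses before imaging. Keep the floor, spot size and source distance unchanged, and check that responsiveness did not drift during calibration. Record each value in mW/mm² together with the pulse duration.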